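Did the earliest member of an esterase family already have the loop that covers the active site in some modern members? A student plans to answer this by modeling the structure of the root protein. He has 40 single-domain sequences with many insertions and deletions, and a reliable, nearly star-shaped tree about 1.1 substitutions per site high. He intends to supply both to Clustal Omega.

**1. Why might his plan misdate the loop?**

The loop's inferred presence depends on gap placement. In deep, gappy, star-like families, a correct guide tree can make Clustal Omega or PAGAN worse at the root despite helping younger nodes. Splitting homologous residues into extra columns appears more harmful than overalignment and could create a loop that never existed.

**2. What should he run instead?**

He should use MAFFT L-INS-i (`--localpair --maxiterate 1000`), typically better for roots than phylogeny-aware aligners, plus PRANK guided by his tree, which helps that program throughout. He should then reconstruct from both untrimmed alignments on his tree, using marginal reconstruction and likelihood-based indel inference.

**3. When can he believe the loop is ancestral?**

It is credible if both roots contain it and neither is much longer than extant esterases. Disagreement leaves its origin open. Since the aligner rankings rest on simulations alone, he can evolve artificial sequences along his tree and count the residues each pipeline wrongly adds to or omits from the root.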